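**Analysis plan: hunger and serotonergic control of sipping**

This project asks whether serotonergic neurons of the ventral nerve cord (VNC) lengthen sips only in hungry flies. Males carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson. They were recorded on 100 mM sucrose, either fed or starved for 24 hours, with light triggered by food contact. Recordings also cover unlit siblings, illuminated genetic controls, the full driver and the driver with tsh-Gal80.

**Population.** Anatomy will be settled first, because calling this intersection VNC-specific could misplace a brain effect. It can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells match sugar-responsive neurons in position. We will co-stain several males of the recorded genotype for the tag and serotonin and count cells in both clusters.

**Estimates.** Sip duration and inter-sip interval will be analyzed separately for each genotype and state. We will use Cohen's d (mean difference divided by pooled standard deviation) for roughly normal data, and otherwise Cliff's delta, P(test > control) − P(test < control).

**Attribution.** Longer sips will be assigned to the combined VNC, SEL and PLP population unless imaging excludes the brain cells. An opposite effect in tsh-Gal80 flies will not change this rule, since a few brain neurons can act against the rest.

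**Follow-up.** Feeding promotion by SEL cells is unproven and needs a selective driver. A VNC claim will require the effect to survive confirmed removal of brain expression.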